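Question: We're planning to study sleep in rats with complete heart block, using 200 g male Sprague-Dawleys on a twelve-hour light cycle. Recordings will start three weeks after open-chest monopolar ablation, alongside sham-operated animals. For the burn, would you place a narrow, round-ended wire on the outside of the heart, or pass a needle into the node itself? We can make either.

Best answer: People will ask whether a thoracotomy disrupts sleep, but your recovery period and shams cover that.

I'd think harder about the exit, because one option buries the working end in the material it heats. As tissue coagulates, it tends to seize the shaft, and it can split when you pull back. Skin can be stitched easily enough, but your split would be deep at the base of a tiny, blood-filled heart. Many of your animals might never reach the recording room.

Go with the wire. An energized needle can stick and leave a rat bleeding to death, while a surface burn turns out to reach the node well enough for block lasting at least four weeks. Make the end about 0.8 mm wide and polish off every burr. At 2 mm, expect aortic contact to kill most animals. Move the right auricle aside, locate the fat pad, and seat the tip lightly between it and the aorta. Try 25 W for 3 seconds in coagulation mode, then watch closely for two hours. Not every lab sees the same advantage, so confirm survival and persistent block in a few rats first. If they bleed, inspect tip width, smoothness and aortic clearance.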